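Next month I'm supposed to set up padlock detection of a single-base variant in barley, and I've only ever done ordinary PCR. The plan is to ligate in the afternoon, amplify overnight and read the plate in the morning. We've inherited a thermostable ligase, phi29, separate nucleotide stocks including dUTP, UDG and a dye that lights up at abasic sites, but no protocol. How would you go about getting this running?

I'd amplify overnight with UDG and dye in the mix, since the dye traps abasic sites as they form. Start with synthetic targets for both alleles.

1. Order a 5′-phosphorylated padlock per allele, about 90 nucleotides with 20-base arms and the discriminating base at the 3′ end, plus a phosphorothioate-protected backbone primer.
2. PCR the locus, since barley's genome is large, and purify.
3. Ligate 10 nM probe with 1 nM amplicon, one probe per tube: ten cycles of 95°C for 30 seconds and 60°C for five minutes.
4. Digest with exonucleases I and III, then heat-inactivate.
5. Amplify 2 µL in 20 µL at 30°C with 5 units phi29, 100 nM primer, 20 U/mL UDG, 50 µM dye and 0.5 mM each dNTP, replacing about 1% of the dTTP with dUTP. High fractions brighten sooner but can finish dimmer, possibly because crowded dyes quench. Compare 0, 0.5, 1, 2 and 10% once, choosing by the morning signal.
6. Read against no-ligase and known-genotype controls.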